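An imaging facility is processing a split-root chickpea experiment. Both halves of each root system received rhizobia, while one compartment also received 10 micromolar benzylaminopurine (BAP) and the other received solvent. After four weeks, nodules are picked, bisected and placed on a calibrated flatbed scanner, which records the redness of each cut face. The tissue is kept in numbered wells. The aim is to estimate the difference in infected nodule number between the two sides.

The usual analysis counts every face above a redness threshold as infected, but redness here has two possible sources. BAP can induce chickpea pseudonodules that contain no rhizobia yet develop an unidentified pink pigment by three to four weeks.

Suppose a compartment holds I infected nodules and P pseudonodules, of which fractions a and b pass the threshold. The scanner reports aI + bP. The extra term inflates the treated side and can conceal inhibition. Calibration cannot remove it, because the tissue really is pink. Requiring peripheral vascular bundles also fails, because both structures can have them.

Infected cells, however, belong only to I. If N = I + P and f is the fraction of structures containing such cells, then I = N × f. The task is to measure f.

1. Grow separate uninoculated BAP plants and inoculated solvent plants as negative and positive references, plus uninoculated solvent plants to reveal contamination.
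2. Count all structures in each compartment to obtain N. Take them all, or sample randomly within that compartment regardless of redness.
3. Embed them in 3% agarose and cut 100 micrometre vibratome sections through the central tissue.
4. Stain with 0.05% toluidine blue at pH 4.4, adjusting the time on the references.
5. Score large central cells with dark purple contents as infection. Score a structure as uninfected when several sections show only smaller cells with unstained interiors. Disregard wall staining and list decayed specimens as unscorable.
6. Calculate N × f for each compartment using its own fraction, then compare sides within each plant.

The evidence for pink pseudonodules is qualitative, and scoring error under combined BAP and rhizobia is unmeasured, so confirm that your sections distinguish the references. The resulting estimate describes infection and does not establish nitrogen fixation.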